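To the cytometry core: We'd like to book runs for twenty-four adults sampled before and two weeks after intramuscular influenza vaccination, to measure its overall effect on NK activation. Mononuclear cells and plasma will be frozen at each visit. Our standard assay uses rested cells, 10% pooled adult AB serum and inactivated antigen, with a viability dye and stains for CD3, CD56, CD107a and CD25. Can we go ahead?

Thanks for the details. We notice that your baseline wells would contain material from other, already immune people. A baseline that has been lent the activity under study is partly treated from the start, and giving the later sample that same loan leaves little to distinguish them.

With the pool's anti-influenza IgG in every well, CD107a may rise only slightly and CD25 not at all, understating the vaccine's effect. CD25 is also unlikely to pick up added T cell help, being dependent on IgG and type I interferon but not detectably on IL-2.

This may not hold in every lab, as results are mixed, so please book a pilot first. Deplete part of your serum lot with protein G, and check against the intact portion that both markers fall while IFN-γ persists. Make IFN-γ your cellular endpoint, adding monensin and brefeldin A at hour 15 of 18, and stratify by cytomegalovirus status. Then add a six-hour CD107a plate comparing each donor's two plasmas on the same baseline cells. Analyze it by vaccine type, and allow for either a rise or a fall.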